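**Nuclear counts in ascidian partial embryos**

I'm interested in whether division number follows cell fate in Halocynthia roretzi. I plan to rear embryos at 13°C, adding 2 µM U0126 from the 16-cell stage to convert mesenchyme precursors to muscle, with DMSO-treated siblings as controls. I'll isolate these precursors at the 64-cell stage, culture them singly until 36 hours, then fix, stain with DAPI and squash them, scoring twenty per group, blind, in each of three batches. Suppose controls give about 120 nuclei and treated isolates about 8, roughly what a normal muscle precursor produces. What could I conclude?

Let's turn counts into rounds: 120 nuclei is about seven divisions and 8 is three, so we need to explain four missing rounds.

What else does U0126 do? MEK inhibition stalls many cultured cells, so it could suppress division regardless of fate. But ascidian cleavage runs largely on maternal supplies, and these embryos keep cleaving in the drug. General toxicity would also tend to give abnormal cells and scattered counts, and would have to land on the muscle number by coincidence. That makes it the less likely explanation. Treated notochord precursors offer a neat check, since they switch to nerve cord and should divide more.

Could handling remove nuclei? DMSO, isolation, fixation and squashing are shared with controls, and we'd need to lose over 90% selectively. DAPI also stains muscle's abundant mitochondrial DNA, but that haze won't hide a hundred nuclei.

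We could therefore conclude that blocking MEK-dependent induction switches these precursors to a muscle-like division number, supporting the idea that division number follows fate rather than ancestry. Myosin or acetylcholinesterase staining of parallel isolates would confirm the conversion. The counts wouldn't tell us whether fate-determining factors set the number directly or the same signal controls both in parallel.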